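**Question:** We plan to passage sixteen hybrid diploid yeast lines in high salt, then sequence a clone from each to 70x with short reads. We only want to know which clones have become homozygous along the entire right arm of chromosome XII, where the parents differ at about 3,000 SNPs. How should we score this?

**Best answer:** You will be reading many genotypes and treating departures from the ancestor as events. When real events are scarce and a few wrong readings can imitate one, mistakes can dominate the tally. In hybrid yeast, homozygous runs under ten SNPs are sometimes false, probably through diploid genotyping error, so a census of tracts needs a cutoff checked against tetrads.

Your answer, though, rests on a whole arm. False runs of two or three markers may well appear, but they cannot make 3,000 heterozygous sites look homozygous. Each clone gets the same score with or without them.

Use your ordinary caller, plot parental genotypes along the arm, and check depth as usual to distinguish recombination from chromosome loss. You need no tetrad calibration.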